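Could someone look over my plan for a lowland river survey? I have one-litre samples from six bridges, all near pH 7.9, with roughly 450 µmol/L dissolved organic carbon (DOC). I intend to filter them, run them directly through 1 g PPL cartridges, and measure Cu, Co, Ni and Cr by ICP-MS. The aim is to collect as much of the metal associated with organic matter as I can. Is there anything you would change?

What stands out is that you are loading fresh water at pH 7.9. Most of its organic ligands are then charged, so they slip through PPL with their metals attached. Load at pH 2 instead. Some complexes will dissociate, but roughly fourfold better retention of organic matter more than compensates:

Metal yield ratio = carbon yield ratio × fold change in extract metal/carbon.

For Cu, that is about 4 × 0.5, or double. Expect around four times the Co, up to about twice the Ni, and tens of times the Cr.

Here is what I would do:

1. Filter, and set aside portions for DOC and total dissolved metals.
2. Add trace-metal-grade HCl until the remaining filtrate measures pH 2.
3. Condition each cartridge with methanol followed by 0.01 M HCl.
4. Load slowly. Your 0.45 mmol of carbon is well below the limit of about 1 mmol per gram.
5. Rinse with two cartridge volumes of 0.01 M HCl, then dry under nitrogen.
6. Elute with at least 5 mL of methanol, and weigh the eluate to get its volume.
7. Evaporate an aliquot completely, take it up in 1 M nitric acid with rhodium as internal standard, and sonicate for 10–15 minutes before ICP-MS.

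The expected gains rest on limited evidence, so extract water from one bridge in replicate at both pH values. Compare yields and metal/carbon ratios after subtracting blanks, which can be substantial for Cr.

Recovery is extracted metal divided by total dissolved metal loaded. If your totals involve chelating resin, UV-digest first, or Co may read severalfold low. Do not be alarmed to recover only a third of the carbon and a tenth or less of the Cu and Co.

Call the result metal extractable by PPL at pH 2, because acid can redistribute metals. Should your survey reach salinities of about 17 or more, natural pH does at least as well for Cu and Ni.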